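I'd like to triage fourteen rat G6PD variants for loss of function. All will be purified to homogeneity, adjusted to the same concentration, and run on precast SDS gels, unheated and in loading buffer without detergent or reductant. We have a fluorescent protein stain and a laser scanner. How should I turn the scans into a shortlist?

Unequal expression is the usual worry, but your matched, purified samples dispose of that. My concern is inferring an outcome from an appearance that both successes and failures can have, which inflates the successes. A liver fluke that stops moving under a drug looks killed, for example, but may only be paralysed.

Likewise, a dimer looks functional but may be inert, so shortlisting faint dimers could miss your worst variants. Healthy human G6PD comes apart into some 70% monomer on such gels, while severe variants with compromised structural NADP+ binding can endure as a slower dimer, probably a warped one.

That finding is inconsistent between labs, so treat it as a hypothesis for rat. Give each dimer-region band its own box, and calculate its share of the lane across three runs. Shortlist variants with more slow dimer and less monomer than rat wild type, then check activity in both these and the normal-looking ones.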